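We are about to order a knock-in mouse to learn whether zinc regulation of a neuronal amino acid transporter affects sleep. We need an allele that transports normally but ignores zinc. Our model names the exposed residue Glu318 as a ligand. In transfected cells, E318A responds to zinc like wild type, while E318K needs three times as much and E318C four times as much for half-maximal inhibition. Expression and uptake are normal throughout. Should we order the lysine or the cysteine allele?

Order neither yet. Both still respond to zinc, and Glu318 may lie outside the site, so normal sleep in those mice would tell you little. Removing the side chain left inhibition intact. Small shifts with the other replacements don't restore the case for a contact, because lysine's charge can work at a distance and cysteine may give zinc a new partner.

1. Revisit the model. Seek a zinc-bound structure of your transporter or a close homologue, and compare the metal's distance from Glu318 and other accessible candidates.
2. Replace those candidates with alanine, keeping only mutants that reach the surface and transport well.
3. Test submicromolar through millimolar zinc. Include wild type and, once you identify one, a mutant lacking an essential ligand to define background inhibition.
4. Compare both the potency and the depth of inhibition. Choose an allele that loses the high-affinity component while preserving uptake.

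An unchanged alanine mutant doesn't exclude a contact, and findings differ among laboratories. Keep Glu318 in the comparison and check it yourselves before committing animals.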